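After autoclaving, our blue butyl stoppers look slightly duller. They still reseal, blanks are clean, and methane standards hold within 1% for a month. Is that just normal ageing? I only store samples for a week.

Yes, slight dulling is normal for butyl after autoclaving. Clean blanks and standards holding within 1% for a month show that the stoppers are comfortably good enough for a week's storage, so carry on using them.

Just replace individual ones when they become cracked, sticky or hard, or stop resealing after repeated punctures.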